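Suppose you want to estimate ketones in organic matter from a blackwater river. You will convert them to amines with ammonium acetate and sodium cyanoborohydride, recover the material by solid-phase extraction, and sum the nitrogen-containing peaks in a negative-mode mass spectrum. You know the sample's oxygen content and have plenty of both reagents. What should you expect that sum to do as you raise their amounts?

The usual expectation is a rise to a plateau, but that considers only reaction yield. Product must form, survive extraction and be detected, so signal = amount formed × fraction recovered × detector response. Dose could affect any factor, so no plateau is guaranteed. In one river reference material, fivefold excess over 10 equivalents of acetate and 2 of reductant per sample oxygen can roughly halve the signal. Which factor falls is unknown. Your river may differ, so start at 10/2, compare it once with 0/0, 2/0.4 and 50/10, and keep the lowest dose giving the maximum.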